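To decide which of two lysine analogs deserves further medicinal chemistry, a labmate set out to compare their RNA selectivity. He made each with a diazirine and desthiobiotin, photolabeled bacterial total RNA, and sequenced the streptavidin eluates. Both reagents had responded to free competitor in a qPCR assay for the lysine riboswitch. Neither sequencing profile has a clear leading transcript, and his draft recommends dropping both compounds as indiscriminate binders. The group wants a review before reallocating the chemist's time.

These profiles cannot support dropping either compound, because they may mostly describe the tag. Desthiobiotin or its linker apparently associates loosely with many RNAs, and photolysis locks it there. A selective ligand can then look indiscriminate while still passing competition.

He should rebuild both probes with a small terminal alkyne and add a matched diazirine-alkyne control with no ligand. After irradiation and ethanol precipitation, he should click on desthiobiotin azide, precipitate again, and capture the denatured RNA. Forfeiting about half the material is acceptable, since background is what threatens this decision.

Next he should titrate from 10 to 100 µM and choose the dose with the best recovery of the riboswitch relative to two unrelated transcripts. Free ligand should lower only riboswitch recovery. He can then sequence triplicates against the control, shortlist transcripts with log₂ fold change above 0.5 and adjusted p below 0.05, and confirm them by competition before ranking the compounds.

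Evidence for this artifact is limited to one ligand–riboswitch pair. Testing a ligand-free tagged probe would show whether it affects his samples.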